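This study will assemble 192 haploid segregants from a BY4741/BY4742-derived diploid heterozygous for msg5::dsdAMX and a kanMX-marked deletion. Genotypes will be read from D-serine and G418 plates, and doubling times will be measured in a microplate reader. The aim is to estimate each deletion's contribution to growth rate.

**Genotype validation.** We will assume that dsdAMX calls are less accurate than kanMX calls, with a tenth or more wrong, a provisional figure from one cross. Parental controls and 1:1 segregation cannot exclude this. Both MSG5 alleles will therefore be tested by PCR in the parents and in 20 D-serine-positive and 20 D-serine-negative segregants of varied genotypes. Any confirmed mismatch will trigger typing of all 192 and a review of the medium. Full agreement bounds the error rate at about 7.5% with 95% confidence, which we will accept for fitting the growth model.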